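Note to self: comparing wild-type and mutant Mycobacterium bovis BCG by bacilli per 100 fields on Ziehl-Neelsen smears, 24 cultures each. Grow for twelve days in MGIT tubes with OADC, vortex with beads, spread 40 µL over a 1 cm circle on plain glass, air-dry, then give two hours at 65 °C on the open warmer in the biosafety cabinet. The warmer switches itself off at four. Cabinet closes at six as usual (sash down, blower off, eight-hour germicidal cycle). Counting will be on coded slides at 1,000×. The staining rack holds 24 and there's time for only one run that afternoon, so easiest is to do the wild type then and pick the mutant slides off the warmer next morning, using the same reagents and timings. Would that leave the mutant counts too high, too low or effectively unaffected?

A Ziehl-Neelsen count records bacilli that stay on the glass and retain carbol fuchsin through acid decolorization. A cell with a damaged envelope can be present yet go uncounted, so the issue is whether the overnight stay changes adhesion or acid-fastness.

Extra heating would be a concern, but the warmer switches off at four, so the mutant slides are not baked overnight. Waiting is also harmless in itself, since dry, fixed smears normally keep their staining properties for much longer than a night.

Where the slides wait still needs examining. The warmer is open and inside the cabinet, so from six the mutant smears receive eight hours of germicidal ultraviolet light that the wild type never sees. Neither adhesion nor acid-fastness can then be assumed equal. Envelope damage would lower the mutant counts, while firmer attachment would raise them, and no argument from the stated timings can rank those effects.

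What settles it is an observed property of these preparations. Albumin, present here from the OADC, holds bacilli poorly after heating alone but becomes a good adhesive after several hours of germicidal irradiation. With ordinary positive broth cultures, many more stained cells remain to be counted. A spare pair of smears from one tube, one exposed and one under dark paper, would reveal the difference when stained together and counted.

The mutant counts would thus most likely be too high compared with the wild type, because only the mutant slides receive this extra fixation. That could conceal a real growth defect or suggest an advantage that does not exist. Both sets should stay uncovered under the lamp overnight, interspersed on the warmer, and be stained the following day in two racks that each hold twelve of either strain.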